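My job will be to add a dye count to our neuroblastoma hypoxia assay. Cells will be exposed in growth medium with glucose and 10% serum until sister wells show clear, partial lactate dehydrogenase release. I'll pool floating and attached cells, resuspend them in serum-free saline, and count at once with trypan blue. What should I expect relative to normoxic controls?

Losing detached dead cells is the familiar risk, but I'm collecting the floaters.

I do notice a step that removes a growth stimulus, and cells that ease off their spending can weather an energy shortage. In neuroblastoma, taking serum away can suppress most hypoxic injury, apparently by saving the ATP used in translation. Not every lab or line agrees, so a serum-free exposure would need checking against one in full serum.

But the saving has to happen while oxygen is scarce. My cells have serum before and throughout hypoxia, and lose it only once the damage is done. A few minutes in saline can't restore cells whose membranes have already failed.

I expect a larger blue fraction after hypoxia, with some cells still excluding dye, though the percentage needn't equal the enzyme release. I'll keep the saline step, mix equal volumes of suspension and 0.4% trypan blue, and count both groups within five minutes.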